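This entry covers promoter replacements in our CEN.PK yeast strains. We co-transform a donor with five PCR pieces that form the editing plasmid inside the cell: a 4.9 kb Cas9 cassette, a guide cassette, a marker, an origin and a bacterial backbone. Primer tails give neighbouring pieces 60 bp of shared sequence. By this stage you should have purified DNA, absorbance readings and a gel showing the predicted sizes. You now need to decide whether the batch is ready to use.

1. Order roughly 20-base primers matching the very tips of each piece. Products above 3–4 kb can lack overlap sequence without looking different by gel or absorbance. Cells then close a plasmid without that piece and survive unedited.
2. Re-amplify a dilution of every piece with these primers. Never substitute the tailed primers, which restore whatever is missing.
3. Run a water control to reveal contamination and, if we have one, a finished plasmid to show that the primers work. If the plasmid also fails, fix the test first.
4. When only the piece fails, switch polymerase, remake it from the original template and retest. This is the step that matters most. Try PrimeSTAR GXL before padding primers or splitting the cassette, because usable ends justify somewhat lower fidelity.
5. Transform about 50 fmol per passing piece and 500–1000 ng per donor. Sequence plasmids you intend to reuse, since PCR errors remain possible.
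6. Record edited colonies over total colonies. A pass means only that some molecules are complete, and support for this procedure is narrow, so your counts must confirm the benefit.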